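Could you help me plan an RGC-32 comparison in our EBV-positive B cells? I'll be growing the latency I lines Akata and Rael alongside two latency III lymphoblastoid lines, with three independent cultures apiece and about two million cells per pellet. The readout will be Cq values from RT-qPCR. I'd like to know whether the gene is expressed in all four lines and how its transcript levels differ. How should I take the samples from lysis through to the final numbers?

RGC-32 can be missed in these lines when cells are lysed in ordinary 4% SDS sample buffer for a western blot, and that assay calls for adding 300 mM NaCl. Your readout is RT-qPCR, so protein sample buffer never enters the procedure. Your normal RNA workflow is the right one.

1. Harvest all twelve cultures during exponential growth, at similar densities and the same interval after feeding. This keeps differences in culture condition from passing for differences between lines.

2. Lyse the pellets in your RNA kit's buffer as supplied, with no extra salt. Purify the RNA, treat it with DNase, and check its concentration and integrity.

3. Reverse transcribe the same mass of RNA from each culture in a single batch. Include reactions without reverse transcriptase to reveal any genomic DNA signal.

4. Choose RGC-32 primers that span an exon junction, along with two reference genes that are stable across your lines. Use a dilution series to check that each primer pair amplifies with close to 100% efficiency.

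5. Run technical triplicates with no-template controls. If you use a dye-based assay, look for a single melt peak.

6. For each culture, calculate ΔCq as the RGC-32 Cq minus the mean reference Cq. Subtract the average ΔCq of one lymphoblastoid line to obtain ΔΔCq, then calculate relative expression as 2^(−ΔΔCq). Do any statistics on the ΔCq values, treating the independent cultures as your replicates.

Expect a clear signal from Akata and Rael. Latency I cells carry abundant RGC-32 mRNA while containing very little of the protein, so label the graph as relative mRNA.

Go ahead with your usual extraction, and score a line as expressing the transcript when its cultures give the specific product and the negative controls are clean.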